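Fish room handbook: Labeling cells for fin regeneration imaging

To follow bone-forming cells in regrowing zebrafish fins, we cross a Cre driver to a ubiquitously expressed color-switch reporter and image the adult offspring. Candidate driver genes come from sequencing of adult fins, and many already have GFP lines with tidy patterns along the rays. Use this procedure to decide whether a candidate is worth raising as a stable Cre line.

1. Read the candidate's expression separately in eggs and at cleavage, blastula, gastrula and segmentation stages. Adult GFP reflects recent transcription, while the color switch preserves recombination from any ancestor. In mice, Tnfrsf17 (BCMA) gives a direct reporter specific to antibody-secreting cells but a Cre that labels everything, apparently through transcription at four to eight cells.

2. Continue past any negative stage, because a pulse can fall on either side. The equivalent mouse search runs from pre-implantation through early post-implantation development.

3. Flag early transcripts, including maternal ones, as a risk of widespread or mosaic switching. There is no established cutoff, and mouse examples cannot predict a particular fish gene.

4. For flagged genes, use GFP for simple labeling, or try CreERT2 induced in adults for tracing. Keep uninduced siblings to reveal leakiness.

5. Image whole larvae from the first reporter cross and genotype them before filling tanks. Broad switching only in Cre carriers suggests embryonic activity, whereas switched noncarriers suggest maternal deposition or recombination in a parent's germline.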